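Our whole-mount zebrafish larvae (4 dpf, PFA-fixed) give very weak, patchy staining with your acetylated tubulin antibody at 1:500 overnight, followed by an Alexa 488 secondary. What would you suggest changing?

Increase permeabilisation first, since the skin at 4 dpf is a substantial barrier. Try acetone at -20°C for 10 to 20 minutes, or 10 µg/mL proteinase K for 30 minutes followed by a 20 minute refix. Overfixation is the next suspect, so limit 4% PFA to two hours at room temperature.

Keep 1:500, but incubate for two to three days at 4°C with rocking, in PBS with 0.5% Triton, 1% DMSO and 5% serum. Give the secondary a full night.

Include a larva cut across the trunk. Bright axons only near the cut confirm poor penetration. If it stays weak even there, try 1:200 with fresh secondary, checking that it matches the primary's host and isotype. Failing that, fix in Dent's (80% methanol, 20% DMSO).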